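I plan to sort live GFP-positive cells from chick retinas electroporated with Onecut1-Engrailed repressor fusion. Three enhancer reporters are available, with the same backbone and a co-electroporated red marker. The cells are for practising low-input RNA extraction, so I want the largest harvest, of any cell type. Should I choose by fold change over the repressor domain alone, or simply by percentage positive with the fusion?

Variation in DNA delivery needn't trouble you, since you can count within the red cells.

You are reading reporters under a treatment that can move many of them at once, which matters whenever an increase is taken as evidence of a selective response. This fusion can raise even unrelated enhancers about 2- to 4-fold, perhaps by encouraging differentiation, so a claim of specific induction requires beating an unrelated enhancer's fold change.

Your cells, however, are practice material, and any type will serve. One that turns green through a general effect is as useful as any other. Fold change could even favour a reporter that climbs from almost nothing to very little.

Take your second option. Electroporate each reporter with the fusion, harvest at your intended sorting time, and choose the one with the highest percentage of green cells among the red.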